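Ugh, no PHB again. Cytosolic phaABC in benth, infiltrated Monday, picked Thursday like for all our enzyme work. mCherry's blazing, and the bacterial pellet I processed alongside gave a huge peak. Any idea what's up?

My bet is that Thursday is too early. Three days suits enzymes, but cytosolic PHB builds up slowly and can be undetectable at days 3 to 5, when mCherry peaks. I'd check these in order:

1. There wasn't enough time. Include p19, re-infiltrate the same patches with fresh cultures on day 5 as expression soon fades, and harvest on day 13, extracting 50 to 100 mg of dry leaf. Less may suffice, but pilot that first.
2. Precursor supply is limiting. If day 13 is blank, try NphT7 in place of PhaA, since it makes acetoacetyl-CoA irreversibly.
3. An enzyme is missing. mCherry doesn't vouch for all three, so blot them if tagged. Sample around day 3, as bands can vanish by harvest.
4. The assay misses traces. Bacteria can be loaded with PHB, so spike a few micrograms into control leaf before processing and use GC-MS selected ion monitoring.

Infiltrate plastid-targeted phaABC alongside if you can. It usually makes far more, so it's both your positive control and your fallback.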